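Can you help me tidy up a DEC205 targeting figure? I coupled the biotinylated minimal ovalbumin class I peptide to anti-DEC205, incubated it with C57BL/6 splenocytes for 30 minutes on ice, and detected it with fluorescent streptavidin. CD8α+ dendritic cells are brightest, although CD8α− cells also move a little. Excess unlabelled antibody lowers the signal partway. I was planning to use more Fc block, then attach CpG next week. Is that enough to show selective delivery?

Test the peptide first. This epitope can bind both dendritic cell subsets on ice, leaving staining that resembles Fc binding or aggregation and survives receptor blockade. Extra Fc block would not remove it.

Make an isotype conjugate with similar peptide loading, and titrate both conjugates to a subsaturating dose, starting near 30 nM. Compare cargo-free antibody too, using a detection reagent that recognises all three. Preincubate cells for 15 minutes with 100 µg/ml unlabelled anti-DEC205, 15 µM unbiotinylated peptide, or both, and detect these tubes with streptavidin. For each subset, use medians to calculate (unblocked − blocked)/(unblocked − background). Existing evidence is largely qualitative, so measure these fractions yourself.

If free peptide removes most isotype staining and some targeted staining, switch to a longer peptide or, ideally, genetically fused whole ovalbumin. Confirm that receptor blockade is then complete.

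Attaching CpG can restore off-target binding, so repeat the panel afterwards, including 5 µM non-stimulatory phosphorothioate oligonucleotide. Before claiming selective delivery, compare uptake and priming in mice with the matched isotype conjugate.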